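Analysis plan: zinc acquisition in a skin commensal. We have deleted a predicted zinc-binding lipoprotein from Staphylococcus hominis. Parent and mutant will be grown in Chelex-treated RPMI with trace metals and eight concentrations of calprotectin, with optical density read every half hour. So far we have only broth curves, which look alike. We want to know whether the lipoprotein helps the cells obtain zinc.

These curves arise as calprotectin withdraws both zinc and manganese. If both are scarce, manganese starvation slows the parent too, and the mutant's defect can vanish.

Our main series will therefore contain 25 µM manganese and no added zinc, exceeding the roughly 17 µM manganese bound at our top dose of 400 µg/mL. We will compare the strains there, normalizing each to its own calprotectin-free growth. Because results differ between laboratories, we will first check manganese tolerance and pilot the series with and without manganese.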